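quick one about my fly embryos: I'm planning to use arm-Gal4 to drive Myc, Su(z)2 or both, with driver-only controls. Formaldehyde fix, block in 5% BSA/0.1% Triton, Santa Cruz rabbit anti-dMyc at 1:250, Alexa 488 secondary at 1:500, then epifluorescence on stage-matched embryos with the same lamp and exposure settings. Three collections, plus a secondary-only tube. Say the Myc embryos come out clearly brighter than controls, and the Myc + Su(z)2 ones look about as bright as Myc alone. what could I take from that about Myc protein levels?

You could take it that driving Myc raises Myc protein, and that adding Su(z)2 doesn't obviously change the amount. Myc stays elevated in the double embryos.

The antibody might stick to other things, and your secondary-only tube wouldn't reveal that, but the driver-only embryos cover it. They have essentially the same background proteins, at the same stage, with the same staining and exposure. Background would lift all the groups, so the extra brightness that appears when you add a Myc transgene is most reasonably Myc. For the double embryos to fool you, Su(z)2 would have to lower Myc while raising some cross-reacting protein by just enough to fill the gap, which is a stretch.

Comparing brightness by epifluorescence is semi-quantitative, so a modest difference could go unnoticed, and you're seeing endogenous and transgenic Myc together. If the pattern holds across your three collections, I'd write that total Myc staining was increased to a similar extent with Myc alone and with Myc plus Su(z)2, with no sign of a large effect of Su(z)2 co-expression.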